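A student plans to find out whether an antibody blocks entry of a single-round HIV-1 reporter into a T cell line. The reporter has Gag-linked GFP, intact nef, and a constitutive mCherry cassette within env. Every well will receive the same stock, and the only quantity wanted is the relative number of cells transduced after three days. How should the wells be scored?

The cassette occupies a region with two uses, and replacing such a region can disable both. This one is also the tat/rev intron, where a promoter cassette can deplete Tat and Rev and make infected cells look latent. Reports conflict, so latency studies should check tat/rev RNA, favour placement after the second exons despite losing Nef, and match total infection, since heavier inocula reduce latency.

To mislead, however, the shortage must affect the quantity being scored. It moves cells from the double-positive gate to the red-only gate, and this student needs only their sum. Red comes from its own promoter and requires neither protein.

Score the wells as usual. Use a dose in the linear range, count all live mCherry-positive cells regardless of GFP, and divide their percentage by that in control-antibody wells.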